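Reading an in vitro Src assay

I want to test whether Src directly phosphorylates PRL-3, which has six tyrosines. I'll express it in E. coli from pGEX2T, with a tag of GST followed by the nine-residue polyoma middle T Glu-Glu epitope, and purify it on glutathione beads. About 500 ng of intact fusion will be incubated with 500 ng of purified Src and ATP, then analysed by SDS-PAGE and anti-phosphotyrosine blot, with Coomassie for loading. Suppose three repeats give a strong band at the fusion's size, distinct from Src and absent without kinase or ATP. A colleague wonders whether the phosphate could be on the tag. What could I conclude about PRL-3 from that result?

Suppose I concluded that Src phosphorylates PRL-3 and turned out to be wrong, despite clean controls. Omitting kinase or ATP shows that the signal requires the reaction, and the band's size places it on the fusion. Neither tells me which part of the fusion carries the phosphate, so I need to look at every tyrosine I added.

GST has over a dozen. They are mostly within a folded domain and are generally poor Src substrates, although roughly equimolar kinase could label them somewhat. On its own, I'd consider GST a less likely source of a strong band.

The epitope worries me much more. The nine-residue Glu-Glu tag is normally EEEEYMPME, taken from the region around Tyr315 of middle T, a site that Src-family kinases naturally phosphorylate. An exposed tyrosine preceded by several glutamates is very well suited to Src. With roughly 10 pmol of fusion and a similar amount of kinase, that one site could easily supply the whole signal, even if all six PRL-3 tyrosines were untouched.

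The obvious checks would miss this. GST alone lacks the epitope and could look reassuringly blank. Thrombin cuts the pGEX2T product just after GST, leaving the epitope attached to PRL-3, so the signal would follow the PRL-3 fragment and appear to confirm the claim.

I could therefore conclude only that Src phosphorylates the fusion. Your colleague is probably right that the tag is labelled, and I'd expect this band whether or not PRL-3 is also a substrate. I'd remake the protein without the epitope, or with its tyrosine changed to phenylalanine, remove GST, and repeat with less Src, running GST–Glu-Glu and a PRL-3 mutant with all six tyrosines changed to phenylalanine alongside. Signal on wild-type PRL-3 that disappears in that mutant, or a PRL-3 phosphopeptide identified by mass spectrometry, would support direct phosphorylation in vitro.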